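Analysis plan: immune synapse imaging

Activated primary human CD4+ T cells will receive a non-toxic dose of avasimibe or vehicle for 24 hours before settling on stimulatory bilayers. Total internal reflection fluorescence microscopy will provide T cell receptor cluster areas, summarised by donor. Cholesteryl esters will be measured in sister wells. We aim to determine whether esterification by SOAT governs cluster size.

Ester depletion cannot establish mechanism, because avasimibe also suppresses glucosylceramide synthase in these cells, with plasma membrane hexosylceramide falling and ceramide rising. We will quantify both lipids and image two further arms concurrently: the SOAT inhibitor pactimibe, at a non-toxic dose giving equal ester depletion, and the synthase inhibitor eliglustat. PDMP is too unselective to substitute. Each arm will be compared with its donor's vehicle. Reproduction of avasimibe's effect by eliglustat alone will favour the synthase, and by both, possible joint involvement. We will favour SOAT if only pactimibe reproduces it, with sphingolipids unchanged.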